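A microbiologist would naturally assume that deleting a bond-making enzyme leaves its targets without their bonds. But in shaken cultures of bacteria lacking the enzyme DsbA, some targets acquire them anyway, probably through oxidation by air. Their reliance on the enzyme becomes clear when oxygen is limited.

Cell biologists meet something similar when timing protein departures from the Golgi, the cell's sorting office. Disable a sorting factor and cargo may leave as fast as ever, spilling out through tubules. Both measurements count finished business, and overlook who finished it.

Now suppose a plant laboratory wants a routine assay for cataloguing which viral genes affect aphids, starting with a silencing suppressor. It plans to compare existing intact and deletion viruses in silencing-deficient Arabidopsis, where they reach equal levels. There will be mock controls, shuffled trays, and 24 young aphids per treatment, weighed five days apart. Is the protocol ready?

Once more, a deletion is being judged on a bottom line, which will hold steady if another process takes over. Stunted aphids are the finished business here, and either refusing sap or drinking harmful sap can produce them. The host mutation, like shaking the flask, can open a second route. Intact virus that discourages feeding on normal plants can apparently make the mutant toxic, while the deletion virus discourages feeding there. The evidence is narrow, but the catalogue risks missing a gene that switches the kind of harm.

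Similar growth can't establish that the gene is idle or the host representative, so the protocol needs additions. With no identified toxin to shut off as one would oxygen, the laboratory must tell the routes apart. It should run every treatment on normal plants too, monitor feeding electrically for 12 hours in about 15 adults each, and reweigh the youngsters, controls included, after a spell on healthy plants. Drinking less and then rebounding indicates deterrence. Drinking freely and failing to rebound indicates toxicity. Each treatment should then be judged by whether it reproduces what intact virus does on a normal plant.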